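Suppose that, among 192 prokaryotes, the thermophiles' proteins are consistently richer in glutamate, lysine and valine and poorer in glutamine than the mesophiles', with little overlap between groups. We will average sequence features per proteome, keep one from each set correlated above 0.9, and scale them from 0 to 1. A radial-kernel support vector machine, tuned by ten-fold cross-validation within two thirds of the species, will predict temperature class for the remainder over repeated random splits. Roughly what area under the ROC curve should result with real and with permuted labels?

I follow the compositional difference from sequence to score, looking for where it could be lost. Averaging discards variation among proteins but preserves a consistent proteome-wide shift. The correlation filter might remove glutamate or lysine, but only while keeping a close proxy, and scaling preserves the ordering of species. Four residues with little overlap should therefore reach the classifier as a strong signal, which about 128 training species are ample to learn.

Could information leak into the test set? Filtering and scaling before splitting expose feature ranges and correlations, but not labels, so I expect negligible inflation. Tuning stays within the training portion.

Close relatives on both sides of a split could also flatter performance on unfamiliar lineages. Here, though, the difference is consistent across thermophiles, so the classifier hardly needs ancestry. Permuting labels breaks their link to both ancestry and composition.

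I expect a mean AUC of roughly 0.95 to 1.0 with real labels, probably near 0.98, and about 0.5 with permuted labels. Individual permuted splits might range from roughly 0.3 to 0.7 if thermophiles are a small minority, but the average over fresh permutations should settle at chance.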